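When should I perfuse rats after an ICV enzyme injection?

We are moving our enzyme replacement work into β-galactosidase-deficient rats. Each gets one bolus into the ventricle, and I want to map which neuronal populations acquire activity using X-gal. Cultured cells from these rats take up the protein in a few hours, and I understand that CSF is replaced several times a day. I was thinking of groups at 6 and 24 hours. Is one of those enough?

Both could be too early. In mice, expect chiefly perivascular staining on the first day, with hippocampal neurons turning blue only at about 48 hours. CSF replacement tells you how fast the ventricles clear, and cultured cells have no tissue between them and the enzyme. Neither gives you the time needed to build up activity in neurons.

Make 48 hours your starting point and pilot 72 and 96 hours too. The mouse evidence is slim, and rats or other brain regions may run on a different schedule, so let the pilot set your final time.

You probably won't lose much by waiting. Once internalized, activity falls as 2^(−t/H), where t is time and H is the half-life. With the fibroblast figure of around nine days, you would lose about a quarter by day four, though neurons may differ.

Include normal and uninjected deficient rats, and record vascular and neuronal signal separately. If you get blue vessels and pale neurons, try a longer interval before raising the dose or marking that population as unreachable.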